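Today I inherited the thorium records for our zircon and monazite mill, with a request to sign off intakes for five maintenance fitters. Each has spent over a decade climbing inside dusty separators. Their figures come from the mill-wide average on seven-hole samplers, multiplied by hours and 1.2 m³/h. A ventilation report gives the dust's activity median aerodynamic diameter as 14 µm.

That 14 µm stands out, because seven-hole heads can miss half or more of such coarse dust. Climbing also suggests 1.7 m³/h, and a mill-wide average hardly describes the inside of a separator. Together, these could leave the records severalfold low.

I'll sample each fitter repeatedly with a validated head, correct for alpha self-absorption and recalculate. I can't assume that fixes everything, so I also want to measure the thorium they have retained or are excreting.

Provided the predicted signal clears detection limits and diet, I'll arrange several 24-hour urines each for ICP-MS, and subtract the level in unexposed staff. Dividing by the ICRP Type S prediction for 1 Bq/day, run for their service and this dust, gives intake. At roughly 0.2 mBq/day per unit intake, a net 0.1 mBq/day would mean about 0.5 Bq/day.

I'll vary breathing route, size and dissolution, and add lung counts if burdens could reach 10–30 Bq. Where results persistently exceed air estimates for the same decade, I'll trace the cause and reassess that fitter before signing.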